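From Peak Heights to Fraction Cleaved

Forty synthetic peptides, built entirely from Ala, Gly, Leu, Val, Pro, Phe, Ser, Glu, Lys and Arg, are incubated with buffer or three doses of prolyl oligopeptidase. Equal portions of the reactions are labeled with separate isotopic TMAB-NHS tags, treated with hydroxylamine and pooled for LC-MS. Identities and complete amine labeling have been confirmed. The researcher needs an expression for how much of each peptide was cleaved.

Let each reaction start with an amount A of a peptide. The enzyme cleaves a fraction c, and labeling side reactions divert a fraction f of the remainder. With a shared instrument response k, the intensities are:

I_enzyme = kA(1 − c)(1 − f_enzyme)

I_control = kA(1 − f_control)

Dividing gives:

I_enzyme / I_control = (1 − c)(1 − f_enzyme) / (1 − f_control)

The f terms matter when peptides contain Tyr or His, which TMAB-NHS impurities can iodinate, or Cys, which they can cyanylate. Separately prepared tags can then cause unequal losses, so such peptides are normally excluded, unmodified forms included.

These forty peptides contain none of the three residues. Those reactions have no target, both f terms drop out, and the usual expression holds:

c = 1 − I_enzyme / I_control

Apply it to all forty. At the highest dose, a value of at least 0.60 marks a good substrate and 0.20–0.60 a weak one, provided the dose trend is consistent. Treat rising product peaks separately, and limit conclusions about preference to the residues represented.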